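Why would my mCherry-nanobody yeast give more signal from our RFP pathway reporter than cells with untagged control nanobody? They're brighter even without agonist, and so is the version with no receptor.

You're almost certainly detecting the mCherry tag itself. Its spectrum overlaps those of common RFP reporters, so it adds signal without any receptor or agonist.

To confirm, measure mCherry-nanobody in a strain with no reporter, using the same settings. It should account for roughly the excess you see. If it doesn't, compare mCherry alone with the fusion in your receptor-free reporter strain to look for an effect downstream of the receptor.

The cleanest fix is to use untagged or HA-tagged versions of both nanobodies. If you need to follow expression by fluorescence, switch both to GFP or mTagBFP2.

For existing data, subtract each strain's no-agonist signal and compare the agonist-induced increases, assuming tag levels stay steady. Avoid fold induction, because the extra background artificially shrinks it.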